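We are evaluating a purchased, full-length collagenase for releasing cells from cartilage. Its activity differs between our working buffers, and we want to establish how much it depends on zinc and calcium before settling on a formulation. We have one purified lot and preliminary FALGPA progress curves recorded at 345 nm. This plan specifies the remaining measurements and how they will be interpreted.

Choose the chelator by testing recovery before drawing any conclusion about metal requirements. Simply using a zinc chelator and returning zinc could mislead us. In the isolated collagenase T peptidase domain, activity lost to overnight 1,10-phenanthroline is not restored by zinc, calcium or their combination, whereas EDTA-treated protein recovers with the combination. Evidence across laboratories is mixed, and the pattern is not established for full-length enzymes, so we will check it directly.

**Treatment.** Three aliquots will stand overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator, with any solvent matched. Each will be desalted into 250 mM Tricine, 400 mM NaCl, pH 8.2, and adjusted to 0.1 mg/ml. Portions of each will receive no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.

**Measurement.** Starting with 10 µg/ml enzyme, we will record initial rates at 25 °C in matching buffers over 0.03–3.5 mM FALGPA. A stripped sample assayed with 1 mM EDTA will provide the low baseline. Triplicates will be repeated from fresh treatments.

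**Calculation.** We will fit v = Vmax[S]/(Km + [S]) and express every Vmax relative to the mock given both metals. An unsupplemented reference may already have lost metal and would exaggerate recovery.

**Decision.** We will adopt the chelator whose inactivation is most fully reversed, and read metal requirements from its four conditions. A reproducible rise of a few-fold will be accepted as rescue even if considerable activity survived chelation. A loss that no addition reverses will be classed as irreversible under these conditions and will not count against zinc dependence.

**Transfer.** Zinc will be retitrated in the final formulation because Tricine binds it. We will confirm performance on cartilage, since peptide cleavage may not predict collagen digestion.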